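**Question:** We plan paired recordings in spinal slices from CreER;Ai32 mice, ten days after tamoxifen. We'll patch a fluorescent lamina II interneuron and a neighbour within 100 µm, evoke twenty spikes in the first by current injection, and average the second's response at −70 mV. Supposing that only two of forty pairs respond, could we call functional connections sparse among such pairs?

**Best answer:** You would be interpreting silence soon after switching on a gene. When stimulation relies on that gene's product, silence can mean that the sending cell never fired. In one inducible Ai32 line, light is subthreshold at a week and needs about three weeks to work, probably because opsin builds up slowly. An optical map at day ten could therefore miss real connections.

For that to happen, though, the opsin has to be responsible for the spikes. Yours come from the pipette, which also records each one, and Ai32 serves only as a label. Keep your schedule and, provided that your pipette solution puts the chloride reversal potential far enough from −70 mV to reveal inhibitory currents, report that functional connections are sparse among the pairs sampled in your slices.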